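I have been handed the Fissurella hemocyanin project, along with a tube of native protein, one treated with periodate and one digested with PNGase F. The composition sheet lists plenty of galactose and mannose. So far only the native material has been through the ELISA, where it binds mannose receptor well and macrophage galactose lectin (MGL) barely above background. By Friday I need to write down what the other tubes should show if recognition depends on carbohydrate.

The usual move would be to call the oxidized tube sugar-free and predict losses everywhere, but periodate only cuts where there are neighboring hydroxyls. Galactose or GalNAc substituted at position 3 will come through intact.

So I need to think about what each receptor can reach. Mannose receptor already binds well, presumably to exposed terminal sugars, and I predict a drop. MGL hardly binds despite all that galactose, which suggests its ligands are covered. Damaging the outer residues could uncover them, so I predict a clear rise. For the PNGase F tube, I expect less mannose receptor binding and little change in MGL, remembering that O-glycans and core α1-3-fucosylated N-glycans stay attached.

Uncovering is only a hypothesis, and the direction could depend on dose. I will therefore prepare a periodate series with a mock-treated sample. If MGL climbs, I will try other Fc-tagged receptors on that preparation and MGL on an oxidized nonbinding glycoprotein. I also want the signal to survive aldehyde reduction and disappear with EDTA or free GalNAc. My write-up will call both treatments incomplete.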